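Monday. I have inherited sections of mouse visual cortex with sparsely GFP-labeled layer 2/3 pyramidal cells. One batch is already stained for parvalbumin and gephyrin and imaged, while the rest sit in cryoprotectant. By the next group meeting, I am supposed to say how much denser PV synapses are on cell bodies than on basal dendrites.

A quick colocalization count would understate the soma's lead. I could lose a fifth to a third of its PV synapses for lack of visible gephyrin, while losing only a tenth or so on dendrites. Unequal losses won't cancel in a ratio.

So I'll stain reserve sections for PV, VGAT and GABA-A receptor α1. To qualify, a PV bouton must touch the GFP cell, contain VGAT, and lie within 0.15 µm, edge to edge in 3D, of a receptor punctum on that cell's surface. I'll set thresholds against background and vary them.

I can't assume α1 catches everything. I need a subset of synapses recognized without it, ideally by correlative EM, to get one detection rate for somata and another for basal dendrites. Then I'll subtract the chance matches obtained with a shifted receptor channel and divide each count by its own rate.

Rescaling the old batch is tempting, but those approximate losses come from few mice and may not fit visual cortex. For the meeting, I'll show all contacts beside receptor-confirmed ones, marked provisional.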